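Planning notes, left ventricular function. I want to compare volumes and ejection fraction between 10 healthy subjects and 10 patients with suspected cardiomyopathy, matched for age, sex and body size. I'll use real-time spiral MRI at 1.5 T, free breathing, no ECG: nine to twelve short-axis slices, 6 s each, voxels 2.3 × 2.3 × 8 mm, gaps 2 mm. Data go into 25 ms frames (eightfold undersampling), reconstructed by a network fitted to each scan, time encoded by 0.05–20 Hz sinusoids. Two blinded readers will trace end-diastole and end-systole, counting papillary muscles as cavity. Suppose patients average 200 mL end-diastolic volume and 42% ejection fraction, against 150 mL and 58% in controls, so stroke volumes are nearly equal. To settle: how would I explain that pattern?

Stroke volume is about 84 mL in patients and 87 mL in controls, leaving end-systolic volumes of 116 and 63 mL.

Undersampled reconstruction could blur end-systole and lower ejection fraction. However, 25 ms frames and frequencies up to 20 Hz should adequately capture a volume minimum lasting several tens of milliseconds. Residual smoothing might cost a few percentage points in both groups, but it could not plausibly create a 53 mL end-systolic difference or enlarge diastolic volume by a third.

Free breathing and combining slices from different beats add scatter, especially with ectopy, but 6 s covers several beats per slice, and the likely errors are much smaller than these differences. Counting papillary muscles as cavity raises volumes and lowers ejection fraction modestly in both groups.

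The pattern is best explained by real ventricular dilation with impaired systolic function and preserved resting stroke volume. A larger ventricle ejects the same amount with less fractional shortening, as in compensated remodelling. This fits a dilated cardiomyopathy phenotype, although it does not identify the cause or imply normal exercise reserve. Forward output would also be similar if heart rates match and there is no significant regurgitation.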